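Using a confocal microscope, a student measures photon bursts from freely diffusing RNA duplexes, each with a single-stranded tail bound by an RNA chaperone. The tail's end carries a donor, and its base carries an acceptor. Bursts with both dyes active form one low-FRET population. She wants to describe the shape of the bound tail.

**Does this show that the tail always points away from the duplex?**

No. Its end could approach the duplex somewhere distant from the acceptor and still give low FRET.

**What should she measure next?**

She should keep the donor fixed and compare acceptors at the base and roughly four and eight base pairs inside, each with its own protein-free control.

**Why might so small a move matter?**

It shifts the dye along and around the helix, and transfer depends steeply on distance. The best position for RNA must be found by testing.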